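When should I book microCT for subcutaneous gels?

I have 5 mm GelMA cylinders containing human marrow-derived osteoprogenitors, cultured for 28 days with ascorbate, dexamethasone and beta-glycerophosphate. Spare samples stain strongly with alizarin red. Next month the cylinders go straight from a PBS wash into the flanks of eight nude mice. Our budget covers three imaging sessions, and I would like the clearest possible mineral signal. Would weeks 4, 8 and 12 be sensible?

Book weeks 1, 2 and 3, and collect the implants at the last session. Mineral formed in culture does not necessarily seed more under the skin. With no BMP-2 or similar inducer, it can resorb, leaving little or none from about week 5. Two of your three sessions could show nothing.

Check that the cylinders are visible on CT before surgery, since staining does not guarantee that. For future batches, supersaturated calcium and phosphate during the first three days of induction helps early visibility, although it does not make the mineral last.

This window rests on limited evidence and may shift with donor and gel. If you can, follow a couple of pilot animals weekly to week 5, keeping one threshold and including a hydroxyapatite phantom. Track mineralized volume times mean density as a fraction of each implant's starting value, set the endpoint before it drops substantially, and verify the mineral in sections.

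If you really need a target at two or three months, add BMP-2 when you implant.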